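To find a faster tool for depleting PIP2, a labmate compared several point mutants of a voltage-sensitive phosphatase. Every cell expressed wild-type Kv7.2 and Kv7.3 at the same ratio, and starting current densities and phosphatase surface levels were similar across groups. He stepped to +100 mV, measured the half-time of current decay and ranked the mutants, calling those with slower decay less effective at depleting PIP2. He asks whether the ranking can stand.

Keep the ranking and choose the phosphatase with the shortest half-time. Slow decay can mislead when the channel itself is mutated, because altered lipid exchange may let it resist depletion even though it needs more PIP2. That comparison calls for basal current densities and rescue with the kinase PIP5K. Here, the same wild-type channel reports on every enzyme from a similar baseline, so differences in decay reflect how quickly PIP2 is removed. Report the half-times with confidence intervals, and give equal rank to enzymes that cannot be distinguished.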